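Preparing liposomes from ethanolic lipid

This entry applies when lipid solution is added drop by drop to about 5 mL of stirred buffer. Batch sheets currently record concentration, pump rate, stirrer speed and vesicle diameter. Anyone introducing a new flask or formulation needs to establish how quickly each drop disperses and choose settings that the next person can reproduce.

1. **Test three needle heights at each of three speeds.** Speed alone does not define mixing. A few centimetres of fall can accelerate it roughly five- to eightfold, rivalling doubled rpm, but may do nothing when stirring is weak.
2. **Clamp the needle and record its distance from the liquid.** Fill level changes the fall.
3. **Backlight the flask in a flat-sided water bath.** This limits reflections.
4. **Add one drop of equivalent base to acidified methyl red and thymol blue.** Colour reveals unmixed regions. Capture it at 240 frames per second.
5. **Track the standard deviation of normalised green intensity in a fixed area.** Timing its 95% approach to the average of the last ten frames avoids judging by eye.
6. **Run each condition at least four times.** Scatter can swamp gaps of a few seconds.
7. **Check vesicle size, polydispersity and lipid recovery.** The quickest mixing need not make the best batch.
8. **Remeasure after changing vessel, solvent or feeding mode.** The factor above has support from only one arrangement.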